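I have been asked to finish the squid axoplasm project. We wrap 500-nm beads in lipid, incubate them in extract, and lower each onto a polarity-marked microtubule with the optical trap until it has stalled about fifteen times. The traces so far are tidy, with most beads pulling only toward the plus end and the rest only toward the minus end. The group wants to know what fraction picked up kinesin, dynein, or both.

I should retest every bead in new orientations before classifying it. That means lifting it clear, switching the trap off briefly so it tumbles, catching it, and returning it to the same microtubule. Only about a tenth of its surface can reach the track, and a working bead probably barely turns, so fifteen stalls sample one patch. I cannot rely on lipid diffusion to bring other motors in. I will count placements as my trials, using about six if the two directions are equally likely and more otherwise. Clear stalls each way mean both motors.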